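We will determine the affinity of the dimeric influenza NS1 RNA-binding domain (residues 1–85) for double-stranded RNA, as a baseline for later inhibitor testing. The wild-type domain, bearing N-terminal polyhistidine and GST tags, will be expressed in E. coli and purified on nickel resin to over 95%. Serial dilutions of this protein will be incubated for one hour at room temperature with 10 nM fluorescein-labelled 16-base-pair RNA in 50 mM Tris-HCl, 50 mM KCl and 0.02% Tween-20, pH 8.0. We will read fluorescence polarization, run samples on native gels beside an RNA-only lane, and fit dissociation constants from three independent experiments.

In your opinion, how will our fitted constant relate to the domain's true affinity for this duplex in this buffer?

I'll picture the domain from the moment it is made. It folds with a partner into an intertwined six-helix dimer, whose paired helices form the RNA-binding surface. Its GST tag also dimerizes, so I wonder whether the tag could supply affinity that the domain lacks. For that to matter much, the untagged dimer would have to fall apart at assay concentrations, or GST would have to present several binding units to one RNA. The domain is a stable dimer on its own, however, and a GST pair carries just the two chains needed for one binding surface. Even if some fusions join into larger assemblies, a 16-base-pair duplex is about the size of one footprint, leaving little room for avidity. I would expect at most a modest tag effect.

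Next the domain passes through a lysate full of bacterial RNA, and purity on a protein gel wouldn't reveal any that stayed bound. Occupied protein would make binding look weaker, but shifting the constant even twofold would require about half the sites to be blocked. With this modest-affinity, salt-sensitive interaction, ordinary high-salt nickel washes should leave far less than that, and the A260/A280 ratio readily confirms it.

Finally it spends an hour in mild buffer with a little detergent, where it should stay folded and bind and release RNA many times. I expect a constant of roughly tenths of a micromolar to a micromolar, well above the 10 nM probe, so depletion should be small. Polarization reads that equilibrium directly, whereas complexes may partly separate in the gel.

I expect your polarization-derived constant to be a reasonable estimate of the domain's true affinity in this buffer, probably within about twofold to threefold, and a sound baseline for inhibitor testing. State whether concentrations refer to monomers or dimers, since that alone changes the number twofold.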